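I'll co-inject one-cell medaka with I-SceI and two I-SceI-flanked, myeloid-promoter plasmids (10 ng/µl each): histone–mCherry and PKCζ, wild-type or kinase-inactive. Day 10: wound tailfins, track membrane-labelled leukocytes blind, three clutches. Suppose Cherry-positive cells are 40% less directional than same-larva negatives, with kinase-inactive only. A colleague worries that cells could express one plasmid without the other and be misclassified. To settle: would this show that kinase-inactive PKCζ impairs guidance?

The colleague's worry depends on how often the plasmids separate and which way that would push the result. Co-injected plasmids with the same I-SceI ends tend to be joined and inherited together, and both use a myeloid promoter, so most Cherry-positive leukocytes should also express the kinase.

Some mismatches will occur. A Cherry-positive cell lacking the kinase would migrate normally and raise the positive group's directionality. A Cherry-negative cell expressing the inactive kinase would lower that of the negative group. Both errors bring the groups closer together, so they could hide a real effect but would not create a 40% deficit.

For the deficit to be spurious, Cherry-positive cells would have to navigate poorly for another reason, such as histone–mCherry expression or a heavy plasmid load. The wild-type arm shares the reporter, dose and mosaicism, yet shows no deficit. Comparing cells within each larva also matches the wound and its attractant gradient, and blind tracking guards against biased scoring.

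The effect should be reported as the positive-versus-negative difference per larva, compared between the two constructs across the three clutches.

Yes, this result would show that expressing kinase-inactive PKCζ impairs leukocyte guidance towards the wound. Any misclassification makes the 40% reduction a somewhat conservative estimate, and the two-plasmid design can stay as it is.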